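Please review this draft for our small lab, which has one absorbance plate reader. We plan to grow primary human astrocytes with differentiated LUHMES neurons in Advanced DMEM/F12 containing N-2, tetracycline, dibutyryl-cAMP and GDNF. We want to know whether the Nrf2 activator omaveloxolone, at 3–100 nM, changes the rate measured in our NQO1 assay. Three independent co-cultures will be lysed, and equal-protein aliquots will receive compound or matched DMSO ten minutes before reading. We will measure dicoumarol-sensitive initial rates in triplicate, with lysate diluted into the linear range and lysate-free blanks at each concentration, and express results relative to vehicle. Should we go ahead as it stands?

The stated question is whether omaveloxolone changes the rate measured in the NQO1 assay. In intact cells, the compound modifies KEAP1, allowing Nrf2 to accumulate and raise NQO1 expression over hours. That cannot happen in diluted lysate in ten minutes. Adding it after lysis therefore isolates direct effects on the enzyme or the detection chemistry, which fits the question as written.

Consider optical interference first. Even with a generous extinction coefficient of 50,000 per molar per centimetre, 100 nM compound would contribute only 0.005 absorbance units over a centimetre, and a constant offset would not alter a slope. Any reaction with the assay reagents would appear in the lysate-free blanks, which are included at every concentration.

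Other reductases could contribute to the signal, but taking the dicoumarol-sensitive component is the standard way to remove that background. Substrate depletion could conceal a change, but initial rates in the linear range deal with this. Matched DMSO accounts for solvent effects.

The mixed culture might seem a larger difficulty, since astrocytes generally express more NQO1 than neurons and their proportion may vary between preparations. However, treated and vehicle aliquots come from the same lysate, so composition cancels in the comparison. The three independent cultures supply the replication, while triplicate wells reduce pipetting noise.

Finally, omaveloxolone is lipophilic and reacts reversibly with thiols, so lysate components may lower its free concentration. That would matter when estimating a binding constant, but here it is simply part of the assay conditions being tested.

None of these risks is likely to distort the comparison, and the absorbance reader is sufficient. The experiment should go ahead as it stands, with the result describing the compound's direct effect on the assay and carrying no implication about Nrf2 induction in living cells.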